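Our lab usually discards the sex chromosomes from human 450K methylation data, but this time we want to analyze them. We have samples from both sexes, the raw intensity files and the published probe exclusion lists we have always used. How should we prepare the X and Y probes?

Start by matching each list against the manifest and counting unique probes per chromosome. Overall exclusion rates cannot predict X losses, because some polymorphism lists skip that chromosome. Chen 2013 omits X and Y from its polymorphic list while including both in its cross-reactive one. If you find no X entries, variant-affected probes are staying in your data. Substitute a recent annotation with confirmed X coverage, which should flag about 150–180 X probes at allele frequencies above 1%. Very few Y entries are normal. Report the version, cutoff and actual removals.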